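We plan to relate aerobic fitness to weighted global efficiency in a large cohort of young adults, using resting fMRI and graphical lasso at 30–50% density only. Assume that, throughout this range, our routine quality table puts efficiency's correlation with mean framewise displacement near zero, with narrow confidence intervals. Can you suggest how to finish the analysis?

Graphical lasso's dependence on head motion varies with density. In young adults with 90 regions, it is prominent at roughly 5–25%, where regressing out the global signal before fitting reduces it, and weak in denser graphs.

You are working above that band. More decisively, the tight intervals around zero that you describe leave no meaningful correlation for regression to reduce. Match densities across participants, model efficiency against fitness with your planned covariates, and include the quality table in the paper. Go ahead with plain graphical lasso.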